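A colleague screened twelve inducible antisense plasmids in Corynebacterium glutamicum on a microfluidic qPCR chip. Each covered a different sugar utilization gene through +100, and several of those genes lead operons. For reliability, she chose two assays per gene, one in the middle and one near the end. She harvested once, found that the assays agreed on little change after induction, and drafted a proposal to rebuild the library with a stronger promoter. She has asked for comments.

Rebuilding is premature, because none of these assays examines the site where the antisense binds. That site can be heavily depleted while the rest of the transcript stays near its usual level. Two downstream assays would then agree and both miss the effect. This pattern rests on sparse evidence and is not seen by every lab, so she should test for it as follows.

1. Most importantly, give each gene a primary assay spanning the edge of the targeted region. The forward primer belongs at +10 to +30 from the start codon and the reverse at +160 to +200. Putting both inside the region would let antisense and plasmid mask the loss.
2. Include an assay at about +250 to +370 and one in every later operon gene. Measure each antisense with one primer in transcribed vector sequence and one in the insert.
3. Harvest induced and uninduced cultures early and late, since antisense levels and silencing can fade. One random-primed cDNA preparation from each DNase-treated sample serves all assays.
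4. Establish that each spanning pair yields no meaningful product from plasmid free of chromosomal DNA, and that inducer does not shift its signal in empty-vector cells.
5. Compute ΔCt as target minus reference and ΔΔCt as induced minus uninduced ΔCt. List the remaining fraction, 2^(−ΔΔCt), for each assay individually.
6. Combine equal amounts of induced and uninduced RNA before reverse transcription. The signal should equal their average on a linear scale. A shortfall suggests that abundant antisense is interfering with the reactions and exaggerating knockdown.

A drop in the spanning assay alone means the RNA effect is local. If later genes drop too, they may contribute to any phenotype. Where antisense is induced but nothing drops, she should measure protein or activity before discarding the construct, as translation could still be blocked.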